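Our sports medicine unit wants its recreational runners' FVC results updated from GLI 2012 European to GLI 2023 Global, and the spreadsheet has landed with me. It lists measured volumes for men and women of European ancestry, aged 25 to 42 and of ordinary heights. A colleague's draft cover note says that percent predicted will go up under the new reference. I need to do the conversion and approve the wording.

I would question that sentence for elderly participants. Global's fixed ancestry weights leave Europeans dominant at the age extremes, apparently bending its curve enough to exceed their old FVC prediction past roughly 78 in women and 91 in men.

Our oldest runner is 42, however, and none is a child. Across these ages, Global predicts less than the European equation, just as my colleague assumes. I'll divide each measured volume by its Global prediction, multiply by 100, and approve the note as written.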